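This entry is for adding millimolar branched-chain keto acids to culture medium and comparing growth, metabolism or nutrient uptake against a control. Assuming that the two media differ only in the additive can overstate the riboflavin (vitamin B2) that supplemented cells receive. In a chemically defined CHO medium, 10 mM keto isoleucine lowers the riboflavin LC-MS signal by roughly two-thirds before any cells are added, even with storage at 4 °C. That size is semi-quantitative and should not serve as a correction factor.

Keto isoleucine probably speeds the vitamin's chemical breakdown, though the reaction is unknown. It could proceed in the dark, or it could depend on light during handling.

Measure riboflavin in cell-free medium with and without your keto acid dose, using standard addition to account for matrix effects. Sample just after mixing and after your usual hold, both foil-wrapped and under normal light.

If riboflavin falls only in light, try shielding the medium first. If it also falls in the dark, the first thing to try is adding the keto acid just before use or restoring riboflavin to the control level. Repeat the assay to see whether the change worked.

Calculate uptake from each culture's own measured concentrations. In steady-state perfusion, use q = D × (Cin − Cout)/Xv, where D is the perfusion rate, Cin and Cout are the inlet and outlet concentrations, and Xv is viable cell density. Subtract any chemical loss in the vessel, estimated from cell-free medium under culture conditions. Borrowing the control's inlet value counts riboflavin that was already missing as uptake.

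A riboflavin shortage might contribute to a culture's response, but the keto acid itself may explain all of it. CHO cells can grow normally after riboflavin runs out partway through a fed-batch, although passaging in depleted medium can kill them. To separate the explanations, compare cultures at matched riboflavin levels. A response that persists is independent of the shortage.

The drop is established for keto isoleucine in this refrigerated CHO formulation, and keto leucine can also speed riboflavin breakdown in water. With other keto acids, other media or concentrated feeds, keep solutions dark and holds short as cheap precautions, and run the assay before reformulating.

If riboflavin matches between your media throughout use, the ordinary comparison needs no riboflavin adjustment. By default, measure it in each finished medium and change the recipe only when you find a gap.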